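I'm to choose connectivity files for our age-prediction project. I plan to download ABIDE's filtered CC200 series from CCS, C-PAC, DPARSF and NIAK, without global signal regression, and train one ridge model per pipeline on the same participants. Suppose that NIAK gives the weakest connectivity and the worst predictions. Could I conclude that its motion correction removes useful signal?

That inference assumes that some steps are common to all four, and my only evidence would be somebody else's file names. If a named step never ran, its absence gets blamed on whichever difference is documented. Here the supposedly common step is filtering, and motion correction would take the blame.

In fact, ABIDE's "filtered" NIAK series equal its unfiltered ones, for reasons unknown, while the other three really are band-passed. I can't tell in advance what that does to prediction.

So I'll fetch both variants and take each participant's maximum absolute difference, where zero means that the option did nothing. Spectra, using each site's repetition time, will show which series lose power above 0.1 Hz. Then I'll apply one 0.01–0.1 Hz filter to all the unfiltered sets, retrain, and see how much of NIAK's deficit survives. Motion correction remains an untested explanation for that remainder until I vary it alone.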